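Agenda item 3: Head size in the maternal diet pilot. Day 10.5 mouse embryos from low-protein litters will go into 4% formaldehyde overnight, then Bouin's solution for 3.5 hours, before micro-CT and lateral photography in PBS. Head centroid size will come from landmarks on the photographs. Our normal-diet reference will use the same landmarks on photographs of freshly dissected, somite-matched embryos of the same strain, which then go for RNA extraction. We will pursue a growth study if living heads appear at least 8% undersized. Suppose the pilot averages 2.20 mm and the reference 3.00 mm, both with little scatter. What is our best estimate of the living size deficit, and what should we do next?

Taken at face value, 2.20 against 3.00 mm gives us a 27% deficit. But we would be comparing fixed heads with fresh ones, so diet and processing change together. Somite matching deals with developmental delay, and sharing a strain and landmarks removes other obvious differences. Small errors in lateral positioning would hardly produce such a gap. Low scatter doesn't reassure us about processing, though, because consistent shrinkage also gives tight numbers.

How much shrinkage would overturn our decision? A living head that is 8% undersized measures 2.76 mm, and getting from there to 2.20 takes about 20% linear shrinkage. If fixation removes 10%, our living deficit is about 19%. If it removes 25%, the deficit is about 2%, and at 27% there is none.

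We might expect modest shrinkage in firm adult tissue, but a day 10.5 head is mostly watery mesenchyme and thin neuroepithelium around fluid-filled vesicles. We are following overnight formaldehyde with an acidic, strongly hypertonic, protein-coagulating fixative, so the tissue can contract and the cavities can lose volume. Returning cross-linked heads to PBS won't reliably restore them. Losing a fifth to somewhat over a quarter of their length is plausible, although we have not measured it and other labs' findings on such shrinkage are mixed.

The biology points the same way. A true 27% linear deficit would leave only about 40% of normal head volume at the same somite count, which would be extraordinary for maternal protein restriction this early. Still, an assumed correction cannot resolve an 8% threshold. We need both groups photographed in the same state, and the reference embryos are already measured fresh.

Our best estimate is a living deficit of only a few percent, possibly zero, with fixation probably explaining most of the gap. That is a rough judgement, and these data cannot exclude 8%. We should hold off on the growth study and photograph somite-matched low-protein embryos freshly dissected, exactly like the reference, before they enter fixative.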